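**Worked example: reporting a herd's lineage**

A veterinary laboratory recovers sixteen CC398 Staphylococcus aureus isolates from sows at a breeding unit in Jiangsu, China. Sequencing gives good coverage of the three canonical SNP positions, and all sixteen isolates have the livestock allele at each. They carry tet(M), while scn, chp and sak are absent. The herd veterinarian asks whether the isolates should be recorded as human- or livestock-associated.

The deciding detail is that every isolate has the livestock alleles. These positively identify the classic livestock clade, which occurs in China as well as in Europe and North America. The standard interpretation therefore applies.

Difficulty arises when Chinese isolates give the human result. The country has a second animal-adapted clade that the three SNPs cannot distinguish from human-associated strains. Such isolates need placement in a tree containing regional animal genomes, with missing immune evasion genes and farm markers such as tet(L) as supporting evidence. None of the sow isolates gave that result, so this additional work is unnecessary for the veterinarian's question.

The laboratory should complete its routine quality checks and record all sixteen as classic livestock-associated CC398. It can cite the presence of tet(M) and the absence of scn, chp and sak as consistent findings. As with any herd report, the conclusion covers the isolates tested and does not establish which lineages occupy neighbouring farms.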